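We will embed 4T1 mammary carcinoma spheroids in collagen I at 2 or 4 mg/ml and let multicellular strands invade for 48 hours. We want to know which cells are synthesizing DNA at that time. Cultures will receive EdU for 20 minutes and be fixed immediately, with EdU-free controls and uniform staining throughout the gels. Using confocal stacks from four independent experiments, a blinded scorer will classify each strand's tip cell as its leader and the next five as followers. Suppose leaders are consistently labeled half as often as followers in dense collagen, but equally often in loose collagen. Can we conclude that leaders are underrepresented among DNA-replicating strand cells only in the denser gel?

The inference requires that EdU labeling reflect DNA synthesis equally well in leaders and followers, and that each cell's position at fixation match its position during the pulse.

Position is fairly secure. Leaders and followers can exchange places, but generally over hours, so a 20-minute pulse followed by immediate fixation leaves little room for reshuffling or division. Blinding and a fixed positional definition limit scoring bias.

Detection is the more vulnerable step, since dense collagen might make replicating leaders look negative. Restricted EdU delivery is a poor candidate: the molecule is tiny compared with the pores at either concentration, and tip cells are at least as exposed to the medium as their followers. Uniform staining and EdU-free controls address reagent penetration and background. A better candidate is that squeezing through dense matrix deforms leader nuclei and slows their replication forks. However, active S-phase nuclei normally label well above background in 20 minutes, so moderate slowing would give dimmer positives. Erasing half of them would require a near shutdown of synthesis, which is itself consistent with the claim that fewer leaders are replicating DNA.

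Leaders might also spend longer in G1, pass through S phase faster, or reach the tip preferentially at a particular cell-cycle stage. These are alternative explanations for the underrepresentation, and none contradicts it. They would matter for a claim about division rates or about leading causing arrest.

The arithmetic then follows. Leaders make up one in six scored cells. At half the followers' labeling frequency, they contribute 0.5 out of 5.5, or one in eleven, of the labeled cells. At equal frequency they contribute the expected one in six. That contrast recurs across four independent experiments, so it does not rest on one unusual gel.

There is little risk in drawing the conclusion as stated: among the leading six cells of strands at 48 hours, leaders are underrepresented in the DNA-replicating population at 4 mg/ml, with no such deficit evident at 2 mg/ml.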